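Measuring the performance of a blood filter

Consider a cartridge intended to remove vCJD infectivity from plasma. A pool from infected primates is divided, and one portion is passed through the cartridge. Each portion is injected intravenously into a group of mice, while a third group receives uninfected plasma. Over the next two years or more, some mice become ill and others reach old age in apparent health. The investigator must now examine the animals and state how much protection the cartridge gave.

The answer depends chiefly on what counts as a case. Brain and spleen tests for protease-resistant prion protein (PrP) may miss around half of neurologically affected mice. Some have deposits visible only in immunostained spinal cord, while others have transmissible disease without demonstrable abnormal PrP. Both forms are relatively commoner after plasma than buffy coat.

Therefore record limb and tail weakness, and sample every mouse, however healthy. Blot frozen brain and spleen. Perform PrP immunohistochemistry on fixed brain, spleen, and cervical, thoracic and lumbar cord. Grade vacuolation on coded sections, using the aged controls to set thresholds.

Efficacy equals 1 − (filtered attack rate/unfiltered attack rate). Report it with confidence intervals for blot-positive mice, then for all PrP-positive mice, and finally with suspected cases added, meaning those with only unexplained signs or excess lesions. List otherwise negative mice lacking cord sections as indeterminate. Falling efficacy across this series suggests that disease is breaking through in altered form.

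The evidence for these forms comes from one laboratory and does not establish how any filter performs.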